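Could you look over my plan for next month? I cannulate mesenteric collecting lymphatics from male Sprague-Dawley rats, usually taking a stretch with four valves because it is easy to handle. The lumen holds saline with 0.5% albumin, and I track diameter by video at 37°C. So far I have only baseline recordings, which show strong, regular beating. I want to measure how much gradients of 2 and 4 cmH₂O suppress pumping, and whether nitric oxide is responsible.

Cut the segments down to two valves. Healthy pieces with three or four valves rarely respond to these gradients in plain albumin saline, probably because their extra resistance leaves too little shear. Most two-valve pieces do respond, with frequency roughly halving.

Mount them on resistance-matched pipettes with tips near 100 µm outer diameter, and equilibrate for 45–60 minutes at 3 cmH₂O. Superfuse with albumin-free saline while recording two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O. Return to 3/3 and require at least 75% of baseline amplitude within ten minutes. Then bathe the vessel in 100 µM L-NAME for 20–30 minutes and repeat the steps to test nitric oxide dependence.

If you must keep four valves, put 1 mM L-arginine in the tubing, pipettes and lumen. Most long segments then respond, though you should report the response as enhanced. Arginine competes with L-NAME and often overcomes it, so do the blockade in separate, unsupplemented vessels.

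This advice rests on limited evidence, so try both lengths on your rig first.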